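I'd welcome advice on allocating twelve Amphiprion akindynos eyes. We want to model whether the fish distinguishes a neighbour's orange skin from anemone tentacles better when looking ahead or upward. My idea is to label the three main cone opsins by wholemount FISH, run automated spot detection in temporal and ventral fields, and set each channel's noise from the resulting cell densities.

Give four eyes to FISH and fix eight, from different fish where possible, without hybridizing them. Labelled-cell counts in this species usually fall below anatomical counts and fluctuate more between individuals, so your channels could look artificially noisy. Nobody can yet put a number on that deficit.

The FISH eyes should establish which cones carry each opsin. In the other eight, tally cone shapes in both regions. Set the noise terms from those tallies, assigning one SWS1 cell per single cone, and one RH2A plus one RH2B cell per double cone.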